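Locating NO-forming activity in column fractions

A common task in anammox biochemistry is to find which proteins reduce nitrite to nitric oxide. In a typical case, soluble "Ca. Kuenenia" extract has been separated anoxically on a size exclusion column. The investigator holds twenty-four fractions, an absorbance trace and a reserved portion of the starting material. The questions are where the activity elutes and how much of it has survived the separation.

The assay should be run as a thin, undisturbed layer beneath a large gas space. Extra headspace raises activity, probably by relieving NO inhibition. The same reasoning appears to recommend shaking, yet shaking has been found to reduce activity, which could make weak fractions look empty. Mixing also has little to offer, since NO forms slowly and should leave a millimeter of liquid within minutes.

1. Prepare an anoxic mixture with final concentrations of 200 mM phosphate (pH 6.2), 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Greater acidity, or ascorbate beyond 2 mM, invites abiotic reduction.
2. Add 50 µL of fraction per 0.3 mL reaction. Assay the starting extract at 20–40 µg protein/mL. Controls lacking protein, ascorbate or mediator should be essentially inactive.
3. Add nitrite to 0.5 mM and seal each reaction in a 20 mL vial.
4. Hold at 30 °C in darkness, without agitation.
5. Measure nitrite over two to four hours, choosing a loading that gives clear, linear depletion. Half an hour may consume only about a twentieth of the substrate.
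6. Divide the blank-corrected rate (µM/s) by the protein concentration in the reaction (mg/mL) to obtain nkat/mg. Crude extract gives roughly 0.7.
7. Multiply each specific activity by the fraction's total protein, and compare the sum with the activity loaded. Expect to lose about a third or more on size exclusion, and most of it on anion exchange.

Products are confirmed by GC-MS with ¹⁵N-nitrite under helium. Nitrite consumed should equal NO + 2 × N₂O + 2 × N₂ in moles, with dissolved gas estimated by Henry's law and negligible ammonium formed. An active peak identifies candidate enzymes but does not establish their role in the cell.

The shaking effect is poorly documented and its mechanism is unknown. With purified enzymes, other organisms, deeper liquid or much faster reactions, test standing and shaken replicates against their own enzyme-free blanks, and agitate only where it proves beneficial.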